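When you pick out cells by a marker, who else comes along? To study colon sensation, physiologists put a drug-operated activator into every mouse cell of the Piezo2 lineage. But that lineage extends beyond the gut. Doses that males tolerate leave females struggling to breathe, probably because lung nerves fire too.

In flies, the driver moody-GAL4 is supposed to alter genes in one kind of glial cell at the brain's surface. Early in larval life it reaches many deeper glia as well, so an effect might come from either. Each time, the marker covers more than the experimenter meant.

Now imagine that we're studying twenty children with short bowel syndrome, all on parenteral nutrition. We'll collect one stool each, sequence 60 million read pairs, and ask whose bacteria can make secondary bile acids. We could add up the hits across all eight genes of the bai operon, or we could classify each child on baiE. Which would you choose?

Adding up assumes that everything marked belongs to our target, and any other bearer will swell the answer. Producers are our colon nerves or surface glia. Our lung nerves or deeper glia are probably other bacteria with enzymes from the same large families. We would find capacity in children who have none. And we can't restrict delivery, as a physiologist might, so we must choose a better marker.

No analogy tells us which. Limited evidence says that baiA, baiB, baiCD, baiF and baiH can all persist in short bowel stool nearly devoid of secondary bile acids, whereas baiE follows the products. So choose baiE. Let baiG and baiI corroborate it, but never veto it. And search with references from diverse producers, including uncultured Oscillospiraceae. A narrow set misses real carriers, and compensating with a lax cutoff can bring in baiE-like genes that belong to no complete operon.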